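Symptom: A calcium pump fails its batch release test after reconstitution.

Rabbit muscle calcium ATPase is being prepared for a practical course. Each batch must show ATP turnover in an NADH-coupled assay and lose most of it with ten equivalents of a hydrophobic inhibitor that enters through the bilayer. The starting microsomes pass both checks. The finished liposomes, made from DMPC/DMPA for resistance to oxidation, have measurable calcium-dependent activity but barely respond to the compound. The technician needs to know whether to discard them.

Possible cause: The dose was carried over to a different membrane. Short, saturated lipids can leave an enzyme working yet raise the inhibitor requirement by something like thirtyfold. Ten equivalents would then do almost nothing to a perfectly good pump. Reduced entry into the bilayer is a plausible explanation, but it is unproven, and the magnitude may not transfer to this enzyme.

Check: Split one purification between DMPC/DMPA and an unsaturated mixture resembling sarcoplasmic reticulum, using the same amount of lipid per pump. Test 1, 3, 10, 30, 100 and 300 equivalents after an hour at room temperature. Keep the last point, since the response may appear only there. Normalize each set to its own solvent-only sample. If the native-like set responds much earlier, the lipid formulation is responsible.

Remedy: Adopt the responsive mixture once its uninhibited activity is confirmed. Avoid forcing a pass with extra compound. Its membrane mole fraction can reach inhibitor/(inhibitor + lipid), or 71% for 300 equivalents and 120 lipids per pump, which may disrupt the vesicles.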